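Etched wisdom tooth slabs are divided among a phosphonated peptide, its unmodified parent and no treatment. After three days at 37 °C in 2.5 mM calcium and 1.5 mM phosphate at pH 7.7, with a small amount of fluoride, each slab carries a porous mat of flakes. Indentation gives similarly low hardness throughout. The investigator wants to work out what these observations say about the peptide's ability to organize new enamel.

Picture the deposit after time t as M = (G + P)t, where G is the rate of surface-directed growth and P is the rate at which spontaneously formed mineral accumulates. The ordered share is then roughly G/(G + P).

The peptide acts mainly on G, whereas P climbs steeply with supersaturation. When P dominates, the ordered share approaches zero on every slab, even with trace fluoride. Matching mats therefore cannot show that the peptide is inactive, and extra time alone will not help, because t cancels.

It follows that P must fall. Use artificial saliva, replaced daily, and verify that both controls collect little mineral. Because total deposition is now slower, t must rise, so sample near day three and judge near day six.

M itself says nothing about order. Look instead for aligned crystals continuous with the enamel in cross-section, and compute hardness recovery as (treated − etched)/(sound − etched).

This model is a sketch, and precipitation is an inferred cause. Check it by incubating each medium without slabs for a day at 37 °C, watching for sediment or increasing extinction at 405 nm.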